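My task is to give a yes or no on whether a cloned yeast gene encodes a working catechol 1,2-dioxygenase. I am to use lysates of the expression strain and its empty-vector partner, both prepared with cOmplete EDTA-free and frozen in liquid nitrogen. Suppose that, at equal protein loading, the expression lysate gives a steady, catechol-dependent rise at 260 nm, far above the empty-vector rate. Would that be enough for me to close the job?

The preparation makes me pause, because Acdo1p from Blastobotrys raffinosifermentans can lose nearly all its activity to that cocktail and is inactivated by freezing in liquid nitrogen. If a related candidate gave nothing after such treatment, I could not tell a bad gene from a damaged enzyme. I would have to grow new cells and assay their lysate immediately, without inhibitors.

Here, though, the supposed rate is well clear of the empty-vector control. Losing activity can hide a working enzyme, but it cannot create catechol conversion. The control has had the same treatment and accounts for what the host and buffer contribute, so the excess belongs to the introduced gene.

I'll subtract the empty-vector slope as usual and record how the samples were handled. I won't present the difference as the enzyme's full activity, since fresh material might be faster, but nobody is asking for that number. On such a reading I will report that the gene works, without making new lysate.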